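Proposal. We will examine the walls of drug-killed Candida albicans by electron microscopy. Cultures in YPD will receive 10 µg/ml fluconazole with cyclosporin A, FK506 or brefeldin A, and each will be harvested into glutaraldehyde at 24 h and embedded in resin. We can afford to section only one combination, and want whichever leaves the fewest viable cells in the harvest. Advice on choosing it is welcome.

Review. Picking a treatment after a short exposure made me pause, because responses often weaken when a challenge is prolonged. These very drugs can mislead in that way. Cultures given fluconazole and cyclosporin A can decline on the first day and regrow by 72 h, while brefeldin A keeps counts down, so a search for lasting killing must rank them at 72 h.

For regrowth to spoil a choice, however, the purpose must depend on what happens later. Your cells enter fixative at 24 h, and what they might have done afterwards cannot change the specimen.

Use an ordinary one-day comparison. Plate washed samples from replicate cultures on drug-free agar at 0 and 24 h, and section the combination with the lowest surviving fraction.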